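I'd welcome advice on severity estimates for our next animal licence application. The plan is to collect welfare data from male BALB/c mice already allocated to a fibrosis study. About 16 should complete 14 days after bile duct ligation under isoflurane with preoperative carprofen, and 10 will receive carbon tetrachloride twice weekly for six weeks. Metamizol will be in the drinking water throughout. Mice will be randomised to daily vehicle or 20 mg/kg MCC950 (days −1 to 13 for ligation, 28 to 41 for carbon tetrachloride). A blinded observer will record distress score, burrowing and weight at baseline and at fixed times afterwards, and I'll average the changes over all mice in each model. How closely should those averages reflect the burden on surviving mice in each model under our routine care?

Let's put what we measure beside what we want. We measure survivors receiving metamizol, about half of them also on MCC950, and we want the burden on survivors under routine care.

The first concern is that MCC950 inhibits NLRP3 and could ease inflammatory pain or liver injury, making the pooled mice look better. With half treated, our average shifts by half the drug's effect, so a 20% improvement would give a 10% underestimate. To change the broad picture, it would need to remove much of the burden. That seems unlikely after ligation, where all mice already have analgesia and the laparotomy, obstruction and poor appetite remain. With carbon tetrachloride, the first four weeks are untouched by the drug, and it does not stop the toxic metabolite forming afterwards.

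The second is that daily dosing adds handling that routine animals might not receive. We would expect this to be small beside ligation. It could be a larger share of the mild changes with carbon tetrachloride, but it errs towards overestimation, and the first four weeks give us readings without it.

The third is timing. Discomfort after carbon tetrachloride comes in short episodes, so fixed observations could miss peaks. This matters if we always score just before the next dose, and much less if some observations fall within a day of dosing.

So we should expect the averages to be a reasonably close guide for surviving mice at the times observed, assuming this analgesia is your routine. Ligation will probably show marked, sustained changes and carbon tetrachloride much smaller ones. We can show the vehicle-only means alongside the pooled values to reveal any large drug effect. For the licence, we should also give the worst individual scores and any deaths or humane endpoints, because the severity category must cover the worst expected experience.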